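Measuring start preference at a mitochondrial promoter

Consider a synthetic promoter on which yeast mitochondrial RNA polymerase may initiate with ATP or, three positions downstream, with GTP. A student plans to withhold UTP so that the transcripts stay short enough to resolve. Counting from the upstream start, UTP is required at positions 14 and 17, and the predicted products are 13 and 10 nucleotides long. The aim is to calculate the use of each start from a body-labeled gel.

A transcript's length identifies its start only if its other end is known and nothing has been inserted. Here the stops are as far apart as the starts, so a downstream chain that passed the first stop would also be 13 nucleotides long. Downstream RNA of upstream length is known for respiratory syncytial virus polymerase on one naked template, where read-through is the probable cause and slippage an alternative. For the mitochondrial enzyme, it is a possibility to check.

Transcribe with γ-32P GTP, whose label survives only at the 5′ end of GTP-initiated chains. Omit UTP and phosphatase treatment. Alongside, run a body-labeled reaction at identical nucleotide concentrations, a complete reaction to show premature termination, and an inactive-enzyme control. From the body-label ratio of the bands, choose an exposure that would reveal downstream RNA in the 13-mer.

Assign the 13-mer to the upstream start if it lacks γ label at that exposure. If it is labeled, it may be a mixture, and its apparent upstream share should be reported as an upper bound.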